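Seeing psyllids survive a droplet of insecticide, you might call the compound useless. Yet a greasy compound that does nothing in ethanol can kill these insects once a little surfactant is included, probably because it then wets and penetrates their wax.

You might also call a transporter partly resistant when chemical attack on an inward-facing cysteine leaves some binding intact. But make the cell membrane leaky enough, and that attack abolishes binding. Both mistakes equate the dose applied with the dose received.

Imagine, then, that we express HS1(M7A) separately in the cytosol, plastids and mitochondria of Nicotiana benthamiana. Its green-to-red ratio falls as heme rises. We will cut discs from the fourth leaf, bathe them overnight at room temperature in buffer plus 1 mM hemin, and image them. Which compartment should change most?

Once again, we know only the dose applied. Hemin faces a waxy surface, as the insecticide does, and then a membrane, as the cysteine reagent does. If it stops there, we will underrate all three sensors.

So possibly none will change. A hemin bath lacking surfactant can leave even the cytosol at mock values, probably from poor uptake. Would surfactant rescue it? That remains untested. Labs also get differing results, so check hemin against treatments that act through the leaf's own synthesis. A day in darkness with 0.5 to 2 mM 5-aminolevulinic acid should lower all three ratios, and a day with 125 to 500 µM gabaculine should raise them. Validate on those opposing shifts, and skip the nucleus, where neither does much.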